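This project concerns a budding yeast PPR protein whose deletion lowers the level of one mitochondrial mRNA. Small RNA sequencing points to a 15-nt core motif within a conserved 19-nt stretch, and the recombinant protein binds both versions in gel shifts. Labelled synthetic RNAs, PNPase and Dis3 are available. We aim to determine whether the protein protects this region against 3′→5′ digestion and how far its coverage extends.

**Substrate.** The primary RNA will contain the whole 19-nt stretch and terminate in a 3′ hydroxyl 0–1 nt beyond it. We will omit the customary loading tail because it can let PNPase digest through an occupied site and conceal protection.

**Reaction.** Trace RNA and about 1 µg protein will stand in 15 µL on ice for 20 minutes, then receive 0.2 µg PNPase for 30 minutes at 25°C with 2 mM each of magnesium and phosphate.

**Outcome.** We will report full-length RNA as a fraction of the protein-only lane. No shorter product is expected. Partial survival will count if it increases with dose, the RNA is degraded with BSA, and a nonbinding RNA of matched length and composition is unprotected. A negative result will prompt a gel shift on the same substrate.

**Boundary.** A separate RNA with 9 nt upstream and 12 nt downstream will be digested with Dis3, for a predicted product of 31–33 nt.

**Limits.** The tail effect has narrow support and is not seen by every lab, so we will also test the tailed RNA with PNPase. Protection alone will not establish stabilization in cells.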